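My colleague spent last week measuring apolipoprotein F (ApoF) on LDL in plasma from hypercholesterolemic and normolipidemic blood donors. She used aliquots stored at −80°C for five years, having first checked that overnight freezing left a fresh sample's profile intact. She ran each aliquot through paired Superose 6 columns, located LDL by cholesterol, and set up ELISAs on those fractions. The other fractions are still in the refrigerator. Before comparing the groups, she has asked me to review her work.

The separation is sound, but the ELISA covers too few fractions. During years at −80°C, nearly all the ApoF on LDL dissociates, and it then elutes at around 96 kDa. Her values will reflect the small remainder and could make different groups look alike. The overnight check cannot reveal this, because the change takes months.

She should retrieve the remaining fractions and assay the full stretch from before LDL to beyond albumin, using size standards to place the 96 kDa region. After drawing boundaries at the dips in the ApoF trace, she should sum concentration times volume under each peak.

**Her estimate should be the ApoF in the LDL peak plus the ApoF in the 96 kDa peak**, divided by the plasma volume injected. The intervening 470 kDa peak is an apparently stable HDL-associated pool and must be left out.

All three peaks together should contain roughly 90% or more of the ApoF loaded. Her report should describe the values as reconstructed and note that this approach has limited validation, supporting group comparisons better than individual results.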